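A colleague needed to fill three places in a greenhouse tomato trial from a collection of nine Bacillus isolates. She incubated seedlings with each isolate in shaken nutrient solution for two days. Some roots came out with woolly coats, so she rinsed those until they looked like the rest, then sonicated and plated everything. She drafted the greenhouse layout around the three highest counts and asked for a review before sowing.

The shortlist needs another look before the layout does. Those woolly coats were probably root biofilm, and the extra rinses penalized exactly the isolates that built the most. Sonication cannot bring back cells already poured away.

I recommend colonizing twelve seedlings per isolate for 48 hours, with a few more for photography. Fix the rinse at two gentle dips for everyone, and take pictures in the well and after the second dip. Count six roots immediately. Use the remaining six, intact, as the sole inoculum for sterile partner seedlings in new solution. Shake the pairs near 90 rpm for two days, then rinse and count the partners, confirming that sonication has broken up the clumps.

This transfer is the most valuable addition, since loose aggregates may help found new biofilms. Compare the two rankings of mean log CFU/mm. Agreement settles the shortlist. If they differ and the coats visibly come off, regard direct counts as minimums and favor the isolates that transfer well. Neither measurement is known to predict soil persistence or tomato growth, so the greenhouse trial remains necessary.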